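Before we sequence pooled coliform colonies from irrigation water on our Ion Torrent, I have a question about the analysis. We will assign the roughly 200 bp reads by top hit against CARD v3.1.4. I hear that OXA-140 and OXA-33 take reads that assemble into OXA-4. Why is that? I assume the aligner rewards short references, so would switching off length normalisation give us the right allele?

Those entries do dominate. Both are shortened copies of OXA-4, so reads within them tie with it. That explains the ambiguity but not why they win. Length normalisation is only a guess, and disabling it leaves the ties.

Trace the short entries by alignment, then try assembling the complete gene. Before trusting tracing alone, run simulated 200 bp reads separately from OXA-4 and each close relative through your pipeline. Attempt a merge, with OXA-4 as candidate, only if it alone yields those labels. Without a complete gene or distinguishing reads, report the OXA-1 family.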